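A fly geneticist would naturally assume that small RNAs abundant in sequencing reads are at work in the animal. Yet with a selection marker left beside the inserted DNA that produces them, they can accumulate without effect, possibly through faulty processing. Detecting a necessary component does not establish that it functions.

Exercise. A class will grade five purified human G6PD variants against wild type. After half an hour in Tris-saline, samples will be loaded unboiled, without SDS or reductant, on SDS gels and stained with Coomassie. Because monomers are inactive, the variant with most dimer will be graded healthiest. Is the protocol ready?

Solution. The grade rests on the abundance of something necessary, which will be too generous wherever that thing is present but faulty. The dimers, like the RNAs, are counted whether or not they work. The class could award first place to its worst variant.

Indeed, working G6PD largely dissociates in this procedure, to around 70% monomer on blots. Severe variants deficient in structural NADP+ binding can stay paired and migrate more slowly, probably through distortion. This has not held uniformly across laboratories, so the class must check it.

Revise the scoring first. Establish a Coomassie baseline for wild type over three runs, and add K403Q as a defective reference. Measure the three dimer-region bands and the monomer individually, each as a share of their background-corrected total. Mark extra top dimer with less monomer as a probable defect, and test every grade against specific activity.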